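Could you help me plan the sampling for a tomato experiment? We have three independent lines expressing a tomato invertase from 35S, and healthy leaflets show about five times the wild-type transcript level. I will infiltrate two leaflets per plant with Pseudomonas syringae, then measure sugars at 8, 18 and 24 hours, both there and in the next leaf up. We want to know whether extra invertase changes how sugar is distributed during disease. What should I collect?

Collect enough to measure the invertase in every sample you use for sugars, because your fivefold figure may not survive infiltration. Output from 35S can weaken, hold or strengthen within a day, and induction of the native gene could close the transcript gap. Evidence for weakening is thin, and labs differ for reasons still unknown, so test your own tomatoes.

1. Take an untreated baseline from wild type and all three lines, then infected and mock leaflets at each harvest. Include 8 hours, since the onset of any change is unknown.
2. Split each ground sample among sugars, RNA and protein. Process the upper leaves separately, as they may behave differently.
3. Use primers and an antibody that detect native and introduced invertase together. Normalise to references you have shown to be stable during infection.
4. For each time, calculate overexpression = infected transgenic / infected wild type, and retention = infected transgenic / mock transgenic.

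The first ratio matters most. Interpret sugars in terms of extra invertase only where and when the protein excess is confirmed.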